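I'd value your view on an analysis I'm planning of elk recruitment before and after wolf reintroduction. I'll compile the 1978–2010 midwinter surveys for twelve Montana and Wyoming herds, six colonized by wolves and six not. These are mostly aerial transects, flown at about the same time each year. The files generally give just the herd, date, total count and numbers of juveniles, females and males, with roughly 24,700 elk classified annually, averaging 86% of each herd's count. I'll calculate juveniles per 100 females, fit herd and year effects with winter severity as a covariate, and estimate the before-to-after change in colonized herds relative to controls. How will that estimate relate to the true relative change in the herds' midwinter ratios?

Aerial composition surveys were developed for large ungulates that gather on fairly open seasonal range. They rely on animals being visible, young being distinguishable from adults, and young and females being about equally likely to be seen. Midwinter elk in Montana and Wyoming fit those conditions well. Calves are still smaller and shorter-faced, and they travel with cows. Bulls are more easily missed, but they do not enter your ratio.

Misclassification and unrepresentative sampling deserve a look, since your files offer little basis for correcting them. However, you classify roughly 2,000 elk per herd-year, covering 86% of those counted. If the classified animals had 30 calves per 100 females and the remainder had 20, the overall ratio would be only about 1.4 lower. Stable biases are also largely absorbed by herd effects, and shared changes by year effects. Consistently recording 5% of calves as cows would shrink a true difference of ten to roughly nine, leaving the interpretation intact.

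The more relevant risk is an error that changes only in colonized herds, for example if wolves push elk into timber. To matter, this must hide groups with substantially different calf ratios, because missing cows and calves together changes only the count. As a rough illustration, newly hiding a fifth of the females, with a ratio five higher than the visible ones, would shift your estimate by just one calf per 100 females. Manufacturing a change of five to ten would require much stronger segregation, which nothing here suggests.

Your estimate should therefore track the true relative change in midwinter ratios in both direction and approximate size, with survey bias probably no more than one or two juveniles per 100 females. How much of that change wolves caused is a separate inference, but the design suits the quantity you asked about.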